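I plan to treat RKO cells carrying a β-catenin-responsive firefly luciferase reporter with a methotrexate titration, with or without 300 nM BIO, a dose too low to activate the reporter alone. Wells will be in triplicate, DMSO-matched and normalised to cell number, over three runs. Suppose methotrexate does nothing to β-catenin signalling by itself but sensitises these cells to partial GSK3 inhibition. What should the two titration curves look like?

I'll start with the zero-methotrexate wells. Since 300 nM BIO doesn't activate the reporter, the destruction complex must retain enough activity to keep β-catenin low, and both curves should begin at about the same baseline. If methotrexate lowers the amount of GSK3 inhibition needed for a response, its effect will appear only where BIO has already used up some of that spare capacity.

I do wonder whether BIO could cooperate with methotrexate through something other than GSK3, since indirubins can also inhibit cyclin-dependent kinases and activate the aryl hydrocarbon receptor. To change my prediction, such an action would have to dominate at 300 nM. BIO is considerably more potent against GSK3 than against those kinases, the dose is low, and sensitisation to GSK3 inhibition is the premise here. An unrelated inhibitor such as CHIR99021 would help establish that mechanism from real data, but this possibility doesn't alter the expected curves.

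I also need to consider that methotrexate blocks nucleotide synthesis and slows growth. Normalising to cell number handles most of that. Arrested cells can enlarge and hold somewhat more luciferase each, but this should affect both arms similarly and is unlikely to produce a large BIO-dependent rise. Severe toxicity could make the highest doses noisy or pull their signal down.

So I expect the curve without BIO to stay essentially flat at baseline. The curve with BIO should start alongside it, then climb with methotrexate dose, roughly sigmoidally on a log axis, and level off as the drug's effect saturates, possibly dipping at toxic doses. My rough guess is that the rise will fall in the tens to hundreds of nanomolar, depending on exposure time and the folate and nucleosides in the medium. That widening gap above a flat methotrexate-only curve is the signature of sensitisation.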